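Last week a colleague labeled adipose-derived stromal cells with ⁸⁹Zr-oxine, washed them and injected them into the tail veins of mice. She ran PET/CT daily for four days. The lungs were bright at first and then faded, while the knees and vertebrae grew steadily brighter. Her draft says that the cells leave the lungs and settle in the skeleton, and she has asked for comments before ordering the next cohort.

These scans cannot establish skeletal homing. Dying cells release zirconium, which circulates and lodges in bone, producing this same pattern. A killed-cell control would reveal the problem but leave her measurements contaminated.

She should repeat the experiment with deferoxamine, which binds the released metal so that it is excreted. The dose is 50 mg/kg intramuscularly, given 30 minutes before the cells and then three times daily until the last scan, in alternating legs and with animal approval. The schedule matters most, because leakage continues and deposited zirconium is hard to remove. With ⁶⁸Ga, deferiprone would be the better choice.

One group should receive cells without chelator to estimate the removable background. Free ⁸⁹Zr, with and without chelator, will show how much escapes clearance. Live cells appear to keep their label, but she should compare retention in deferoxamine and buffer, with detergent-lysed cells as a release control.

Most false bone signal should disappear, while true homing should remain. She should count marrow separately from bone and avoid calling the remainder viable, since engulfed debris can retain label.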